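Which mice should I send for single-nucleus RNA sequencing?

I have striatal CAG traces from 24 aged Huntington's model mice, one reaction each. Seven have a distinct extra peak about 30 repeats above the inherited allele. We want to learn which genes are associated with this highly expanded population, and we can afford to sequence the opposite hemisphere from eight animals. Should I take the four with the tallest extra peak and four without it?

First establish that the extra peak belongs to those mice. Local features in an expanded tail can differ between PCRs of the same DNA, even at ordinary, generous inputs. One possible reason is that few long templates actually get amplified. Picking the tallest peaks favors lucky reactions, so you could spend your budget comparing two groups that hardly differ.

Reamplify all 24 in five separate tubes each, including the apparent negatives, because absence from one trace is also uncertain. Loading the old products again will not answer this. Divide each new trace by its total area, fit Gaussians to the outline, and match them within each animal. Record how often the candidate peak appears, plus the mean and standard deviation of its position and area. The effect has not been widely characterized, so also try threefold more template on a few samples. A real peak should stay where it is.

Choose consistently positive and consistently negative mice whose difference clearly exceeds the scatter between tubes. If no such split remains, select on the expanded fraction of the averaged traces, and frame the sequencing question around overall expansion.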